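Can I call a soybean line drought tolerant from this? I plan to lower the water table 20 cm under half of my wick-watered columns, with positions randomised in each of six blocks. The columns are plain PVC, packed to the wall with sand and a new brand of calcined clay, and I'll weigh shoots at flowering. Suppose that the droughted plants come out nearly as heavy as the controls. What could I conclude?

Best answer: Most people would ask whether the controls got a worse spot in the greenhouse, but randomising within blocks deals with that.

I'd look at the assumption that a control is healthy because it receives no treatment. It still lives in the apparatus. When the apparatus itself holds growth back, a small gap between groups can mean either that the treated group did well or that the reference did badly.

Your controls have mix lying against bare PVC. Soybean grown that way in wick-watered sand and calcined clay has turned out stunted and shallow-rooted. The reason is unknown, and chemicals from the pipe and water movement along the wall are only guesses. So your controls would probably be too small. Whether the droughted plants would suffer in the same proportion is also unknown, so you couldn't correct the ratio, and you might credit the line with a tolerance that it lacks.

Put a polyethylene sleeve in every pipe, borders included, even though you have no roots to extract. Keep its lower end open, with the mix resting on the mesh. Before the experiment, raise some plants to maturity in that particular clay, because good wicking doesn't rule out a product that spots the leaves and kills plants early. Then open a few controls from the real run and inspect rooting depth. If they are stunted, check the liner and clay first, and then the moisture near the surface.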